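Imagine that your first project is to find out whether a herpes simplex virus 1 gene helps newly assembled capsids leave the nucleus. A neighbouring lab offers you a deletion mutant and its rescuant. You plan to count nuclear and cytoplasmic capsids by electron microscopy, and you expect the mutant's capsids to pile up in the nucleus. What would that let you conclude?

The usual move is to verify the locus, see that the rescuant looks normal, and declare the gene responsible. The flaw is the assumption that your two tubes differ only at that gene. They can have exactly the right alleles and still differ by about a dozen mutations that alter proteins. Count another thousand capsids, and you just measure their combined effect more precisely.

So sequence both genomes, end to end, from the stocks you put on the cells. Line the reads up against one reference and check the deletion's boundaries. Then look for anything only one virus has, whether a substitution, an indel, a large deletion or foreign DNA. Write down its coding effect and the fraction of reads supporting it, and mark regions you cannot resolve.

A variant present in both viruses cannot by itself explain the pile-up. A variant present in just one might, although finding it doesn't prove your idea wrong. Name the gene as the cause only when the backgrounds match or independent, sequenced mutants give the same picture.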